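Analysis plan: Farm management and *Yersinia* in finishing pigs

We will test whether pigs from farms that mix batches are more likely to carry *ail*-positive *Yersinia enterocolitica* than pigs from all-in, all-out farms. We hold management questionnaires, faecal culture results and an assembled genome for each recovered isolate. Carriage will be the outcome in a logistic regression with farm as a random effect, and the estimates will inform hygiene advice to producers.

The usual first choice would be to score *ail* using ABRicate with VFDB at 80% identity and 60% coverage. However, this can classify every carrier as negative, erasing any management effect, while still detecting other virulence genes and *Y. pseudotuberculosis ail*. Because this failure is not established for every database release, we will first screen a known *Y. enterocolitica* carrier identically. A missed control will invalidate the screen's negatives. We will define the outcome from Bakta annotations confirmed by alignment to same-species *ail*, and fit the model only once that procedure recovers the control.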